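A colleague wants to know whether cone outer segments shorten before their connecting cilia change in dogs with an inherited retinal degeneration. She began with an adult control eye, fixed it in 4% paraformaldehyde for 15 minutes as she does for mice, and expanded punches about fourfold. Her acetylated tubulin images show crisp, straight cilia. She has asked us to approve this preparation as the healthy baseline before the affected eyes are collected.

Lengths measured in an expanded gel reflect whatever survived fixation, denaturation and swelling. After 15 minutes of paraformaldehyde (PFA), dog cilia look normal while outer segments break and swell unevenly, probably because their membrane stacks are poorly stabilized. Her tubulin images therefore cannot validate this baseline, and preparation damage could be mistaken for disease.

She should start again, fixing both control and affected eyecups in 4% PFA for 3 hours, then 2% PFA for 24 hours. The cornea, lens and vitreous come out beforehand, and punches are cut afterward. She should retain the full SDS denaturation of 90 minutes at 95°C. She can still expect roughly fourfold expansion, with centrin and CEP290 in their usual places.

Before measuring lengths, she should stain for cone arrestin and rhodopsin and compare outer segment shapes with an unexpanded section. Separately, final gel diameter divided by initial diameter should be about 4.2. Support for the better preservation is limited and visual, so approval should wait for her own control images.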